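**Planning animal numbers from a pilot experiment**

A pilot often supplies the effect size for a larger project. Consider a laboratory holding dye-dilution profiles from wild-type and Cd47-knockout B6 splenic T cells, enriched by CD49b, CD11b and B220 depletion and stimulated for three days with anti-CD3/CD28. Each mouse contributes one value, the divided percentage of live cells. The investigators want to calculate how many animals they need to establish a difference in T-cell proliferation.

Most people would enter the pilot's means and variance into a power calculator. That effect size may partly reflect immature NK cells, which escape this depletion, are commoner in knockouts, and divide more in knockout cultures. First repeat the pilot, staining both genotypes for CD3, CD4, CD8 and NK1.1 after isolation and at harvest. Seed the target T-cell number divided by the CD3+ fraction, and base the power calculation on division among NK1.1-negative CD4+ and CD8+ cells. Because the bias is poorly characterized, compare this estimate with the ungated one.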